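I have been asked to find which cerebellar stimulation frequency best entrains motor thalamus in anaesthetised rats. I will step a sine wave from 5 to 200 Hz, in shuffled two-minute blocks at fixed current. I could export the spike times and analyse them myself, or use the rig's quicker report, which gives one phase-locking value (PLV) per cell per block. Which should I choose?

The report would reduce each block to an average before I had seen what went into it. If a record contains two kinds of event, one can drag down the contribution of the other. I remember this from reaching experiments, where a person's early learning trials, fitted together with their settled ones, make the rate of error correction look too low.

My two kinds would be spikes at different points in the cycle. This pathway is known to lock many cells to two opposite phases, particularly near maximal entrainment at 80–125 Hz. Their vectors cancel, so the report could flatten the very summit I am looking for.

I will export the times. Cells change shape between frequencies, so each needs a histogram for every block. I will compute PLV1 = |mean(exp(iθ))| and PLV2 = |mean(exp(2iθ))|, in which opposite phases coincide, and call a cell responsive when the larger exceeds 4.2/√N for N spikes. Because their scales differ, I will plot both tuning curves.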